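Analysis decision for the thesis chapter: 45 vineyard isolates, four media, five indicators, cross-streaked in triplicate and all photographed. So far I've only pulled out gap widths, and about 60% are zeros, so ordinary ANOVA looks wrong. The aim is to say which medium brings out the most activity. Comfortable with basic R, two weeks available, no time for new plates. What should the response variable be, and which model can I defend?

Use inhibition present or absent as the primary response, analysed with a mixed effects logistic regression. That handles the zeros and tests which medium most often reveals activity. Fix a threshold before comparing media, say 2 mm cleared anywhere along the streak, and keep one row per streak.

With lme4, fit:

glmer(active ~ medium + indicator + (1|isolate) + (1|isolate:medium) + (1|isolate:indicator) + (1|plate), family = binomial, data = d)

Include plate, uniquely labelled, if indicators shared a plate. Test medium with a likelihood ratio test, then use emmeans for probabilities, confidence intervals and Tukey adjusted comparisons. Check the fit with DHARMa.

- If strength matters too, model log cleared length among the positives with lmer. Together, the two parts form a hurdle analysis.
- If near identical triplicates cause fitting problems, collapse them to active in at least two of three, and drop plate.
- If it still won't fit, count indicators inhibited per isolate on each medium and use a Friedman test, blocked by isolate.

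Spend the first day on the photographs. Failed producer or indicator growth should be missing rather than zero, and completely inhibited streaks count as active, with widths that are only minimums. Check the zeros along the whole streak, against producer-free controls if available, because an indicator can grow beside the producer yet be inhibited farther out, as Klebsiella can on ISP7. Uneven inoculation can mimic this, so count and flag distant clearing only if it recurs at a similar distance across replicates.

Repeat the analysis at 1 and 3 mm, and with gaps alone, to show whether the ranking holds, and report how many isolates were active on only one medium, since the best pair of media may be your most useful recommendation.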